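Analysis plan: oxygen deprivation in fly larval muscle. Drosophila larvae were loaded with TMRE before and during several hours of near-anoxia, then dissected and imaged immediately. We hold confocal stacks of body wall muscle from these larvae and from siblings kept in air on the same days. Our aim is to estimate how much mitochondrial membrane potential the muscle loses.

These images form as TMRE accumulates in polarized mitochondria, but in hypoxic worms the dye also stains mitochondrial protein aggregates. Averaging in those bright puncta can hide depolarization. Because the evidence comes from worms, we will first inspect our stacks and skip exclusion if puncta are absent.

Otherwise, we will detect compact spots brighter than the adjoining mitochondrion, using identical settings for both groups, dilate them by one resolution width and remove them from the mitochondrial mask. We will report each larva's remaining background-subtracted median relative to same-day controls, with puncta counts listed separately.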